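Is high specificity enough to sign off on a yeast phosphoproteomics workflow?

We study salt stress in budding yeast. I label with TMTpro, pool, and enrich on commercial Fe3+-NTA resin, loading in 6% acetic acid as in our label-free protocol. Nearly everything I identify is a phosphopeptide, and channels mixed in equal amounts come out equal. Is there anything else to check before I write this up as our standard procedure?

Best answer: Yes, look in your flow-through. Specificity describes only what you caught, and equal channels stay equal however much of the pool you lose. TMT labeling can let phosphopeptides escape under loading conditions that are fine for label-free work, and 6% acetic acid is one of those.

Take two equal portions of a desalted, labeled pool. Run one your current way. For the other, equilibrate and load in 0.5% acetic acid in plain water, which should read about pH 3. Keep washing and elution identical, and compare identifications, specificity and the precursor areas of peptides found in both.

Next, collect each portion's flow-through and washes, dry them, desalt them and re-enrich using the weaker acid. Calculate first/(first + second) from each peptide's two eluate areas. This somewhat flatters recovery, since anything that never sticks is invisible.

The mild buffer is supported by human digests, six-plex TMT and homemade silica tips, so let this check decide for TMTpro and your resin. Switching to TiO2 is no shortcut, because it has the same weakness and this recipe should not be carried over.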